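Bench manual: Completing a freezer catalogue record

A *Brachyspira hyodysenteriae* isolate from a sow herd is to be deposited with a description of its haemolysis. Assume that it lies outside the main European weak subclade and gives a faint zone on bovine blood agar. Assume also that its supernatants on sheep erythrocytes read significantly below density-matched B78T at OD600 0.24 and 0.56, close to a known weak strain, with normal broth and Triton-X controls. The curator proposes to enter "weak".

1. Look at the harvest densities first. A weak entry is premature when it rests on agar and a culture near OD600 0.25 alone, because an isolate that is weak in both can rise to the level of B78T near 0.55. Here the harvest at 0.56 lies within 0.55 ± 0.05, and the isolate is still below the reference. The curator's reading is correct.
2. File the control values with the record. They show that the assay could separate weak from strong and that the cultures were compared at equal densities.
3. Let the measurements decide the entry. Lying outside the weak subclade is a reason to give an isolate priority for the denser test, and this one already has that result.
4. Omit the dilution series. Its purpose is to examine whether an apparent match with B78T comes from saturation, and there is no match to examine.
5. State the conditions, so that later users know what was measured. Enter "weak on bovine blood agar and on sheep erythrocytes at OD600 0.24 and 0.56", and deposit the isolate.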